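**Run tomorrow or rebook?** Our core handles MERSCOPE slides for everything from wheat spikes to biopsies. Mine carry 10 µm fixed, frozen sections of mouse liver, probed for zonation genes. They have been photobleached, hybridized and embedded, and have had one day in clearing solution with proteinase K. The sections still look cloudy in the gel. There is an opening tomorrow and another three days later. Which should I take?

Keep clearing until the sections are transparent, and book the later opening. Follow the manufacturer's temperatures, enzyme replenishment and time limits for fixed, frozen tissue, inspecting daily. Once the cloudiness has gone, wash, stain with DAPI and PolyT, and image normally.

Loading a still-visible section makes sense for material such as young wheat spikes, where cell walls probably keep the tissue from ever turning transparent. Yours is mouse liver, which has no cell walls. Its haze most likely reflects leftover protein and lipid, which further clearing can remove.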